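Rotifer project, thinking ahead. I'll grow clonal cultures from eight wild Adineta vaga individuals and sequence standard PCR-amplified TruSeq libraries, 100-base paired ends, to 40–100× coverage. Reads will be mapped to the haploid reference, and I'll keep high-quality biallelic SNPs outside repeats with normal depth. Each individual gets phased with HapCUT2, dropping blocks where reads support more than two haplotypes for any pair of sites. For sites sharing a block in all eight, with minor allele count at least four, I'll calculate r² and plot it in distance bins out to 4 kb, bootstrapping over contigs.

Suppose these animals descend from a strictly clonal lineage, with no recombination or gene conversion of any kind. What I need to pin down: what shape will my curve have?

I'll follow a stretch of chromosome through this. In a strictly clonal rotifer, it passes intact from mother to daughter, including during culture. Every site on it shares one genealogy, so r² depends on the branches where two mutations arose, whether they are 50 bases or 4 kb apart. A new mutation in culture would be private and fail my allele count threshold.

Next the molecule is sheared, ligated and amplified. During PCR, an unfinished strand can anneal to its homologue and be extended, creating a chimera. I take that seriously because phase switches accumulate with distance and could imitate recombination. But at 40–100×, a chimera will usually sit among reads from both true haplotypes, so it is either outvoted or reveals a third haplotype and gets the block dropped. The errors that survive need a thinly covered link supported only by misleading fragments. To produce strong decay, such errors would have to affect a sizeable share of my retained blocks. I expect them to cause a slight sag at most.

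Then the fragments are mapped and joined into blocks. Short inserts only bridge nearby heterozygous sites, so few blocks will span 4 kb in all eight animals. My distant bins will come from fewer, more heterozygous regions, which could shift their average somewhat. That mainly adds uncertainty, and I can check it by plotting all distances from the long blocks alone.

I expect an essentially flat curve out to 4 kb, with wider bootstrap intervals at the far end. Its height depends on the genealogy: near one if ancient differences between the two homologues dominate, and lower if common variants arose on different branches. A pronounced, sustained decline is not what this clonal lineage should give.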